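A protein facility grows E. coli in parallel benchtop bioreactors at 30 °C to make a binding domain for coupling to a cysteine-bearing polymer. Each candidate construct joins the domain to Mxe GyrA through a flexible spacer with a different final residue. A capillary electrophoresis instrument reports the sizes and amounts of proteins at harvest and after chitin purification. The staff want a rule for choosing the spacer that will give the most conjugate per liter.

Every fusion molecule that hydrolyzes in the cell leaves one free intein and one domain that cannot ligate. In a thiol-free harvest sample, let F and I be the molar amounts of fusion and free intein, obtained by dividing mass concentrations by molecular masses. The surviving fraction is then S = F/(F + I).

Survivors must undergo thiolysis, with efficiency T, and ligation, with efficiency L. For total expression E, it follows that:

Conjugate = E × S × T × L.

Choosing by thiolysis rankings maximizes only T. Yet water attacks the same thioester intermediate as the added thiol, so highly ranked Lys, Arg and Gln can push S down toward one half. Gly tends to hold S around 0.9 or above. Slow thiolysis can be driven forward later, whereas hydrolysis is permanent.

Therefore, start with Gly and cleave for 12 hours or longer at room temperature using 200 mM MESNA in strongly buffered HEPES, pH 7.4. This default covers only flexible Mxe GyrA junctions, and laboratories disagree about it, so measure S and conjugate per liter alongside a second spacer.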